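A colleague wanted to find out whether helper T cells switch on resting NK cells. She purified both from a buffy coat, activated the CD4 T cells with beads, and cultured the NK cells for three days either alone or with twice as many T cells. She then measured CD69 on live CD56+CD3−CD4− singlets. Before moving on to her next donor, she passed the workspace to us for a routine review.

Excluding CD3 and CD4 is standard, but here it removes real NK cells. Alongside activated T cells, anywhere from a few percent to two-fifths can acquire CD3, and many become CD4-dim. These are probably the cells that made contact, so her analysis may understate CD69 induction, although that bias is inferred.

She should repeat the culture, labelling the purified NK cells with CFSE before dividing them between conditions. She should then score CD69 on all live CFSE-positive singlets, confirming CD56 and keeping CD3-positive and CD4-dim events. Applying her old gate alongside will show what it changed.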